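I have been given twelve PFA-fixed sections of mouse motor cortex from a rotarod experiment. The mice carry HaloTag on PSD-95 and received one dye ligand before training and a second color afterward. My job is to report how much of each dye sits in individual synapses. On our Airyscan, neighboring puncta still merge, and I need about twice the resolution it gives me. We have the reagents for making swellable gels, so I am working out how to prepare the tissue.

These signals arise when a ligand binds covalently to the tag on PSD-95. In a gel, that dye stays put only as long as its protein does. My habit would be to soften with hot SDS or protease, but either could release labeled protein, and I would read that as less dye per synapse. I only need twofold expansion, and lightly anchored brain in a high-acrylamide, low-acrylate gel gets there intact. So I will skip softening.

Should I hold back the swelling with PBS? No, because unsoftened tissue in this gel stops at about twofold in pure water. Salt would only cost me resolution.

1. I will anchor for 1 hour in PBS with 0.033 mg/ml acryloyl-X.
2. I will shake the tissue on ice for 30 minutes in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO.
3. I will polymerize in a chamber for 1 hour at 37°C.
4. I will trim the gel and put it straight into pure water for three 1-hour washes at room temperature.
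5. I will flatten it in a glass-bottom well under a coverslip on four dabs of silicone grease.
6. I will take Airyscan stacks with the 40×/1.2 water objective at about 57 × 57 × 230 nm.
7. I will register channels, segment synapses, subtract local background and convert each color to concentration with identically imaged standards.

Labs have had mixed results in water, so one section goes first. I will look for cracks and distortion, and compare landmark distances and summed, background-subtracted fluorescence in matched regions before and after. Dilution alone lowers dye concentration about eightfold, so dim voxels need not mean loss. If that section passes, the other eleven follow.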